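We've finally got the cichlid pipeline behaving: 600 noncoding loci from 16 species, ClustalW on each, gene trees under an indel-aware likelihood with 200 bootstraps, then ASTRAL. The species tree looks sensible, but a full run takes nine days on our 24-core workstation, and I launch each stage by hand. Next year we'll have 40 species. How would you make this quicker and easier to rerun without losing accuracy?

I'd wrap the pipeline in Snakemake and replace the gene tree step, since bootstrapping an indel-aware likelihood almost certainly takes most of those nine days.

Align with MAFFT L-INS-i, which is generally more accurate than ClustalW, then run IQ-TREE with ModelFinder and 1,000 ultrafast bootstraps. Give each locus one core and run 24 at once. Finish with weighted ASTRAL, which discounts poorly supported branches. Expect hours, even with 40 species.

IQ-TREE treats gaps as missing data, which probably costs little for the topologies ASTRAL needs. Even in similar sequences, ClustalW squeezes unrelated bases into one column, which can erase a column-by-column indel model's advantage. Indels may still help in very close cichlids, or with branch lengths, so first compare topology and support against your current tree. If you lose resolution, add coded indels as a binary partition, or keep your present method for one final cluster run, provided it wins on simulated loci that you've realigned.

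Pin software versions with conda, and test the workflow on ten loci.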